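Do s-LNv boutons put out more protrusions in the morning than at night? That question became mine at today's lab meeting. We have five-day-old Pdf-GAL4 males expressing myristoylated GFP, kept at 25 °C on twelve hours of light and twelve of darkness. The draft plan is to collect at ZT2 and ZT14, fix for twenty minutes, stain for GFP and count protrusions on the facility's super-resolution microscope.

The twenty-minute fix would remove what I am meant to count. These boutons are rich in delicate filopodia, which disappear in fixative while the larger branches still look fine. No gain in resolution helps with that, and morning and night could falsely look alike.

I will image the GFP directly in living explants. Two incubators on offset light cycles will let me alternate ZT2 and ZT14 flies in one session. Both must really hold 25 °C, since temperature may affect remodelling.

Each brain goes straight from dissection onto poly-lysine glass in saline, posterior face towards a water-immersion objective, for a quick, dim stack. Finishing within 15 minutes is only a starting guess, so I will first take repeated stacks to see when beading begins.

From coded files I will calculate filopodia per bouton and per terminal for each brain, then check that neither tracks delay or brightness. The membrane-targeted GFP might itself influence the terminals, so I will confirm any important change in arbor shape with cytosolic GFP, although it may show filopodia poorly.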